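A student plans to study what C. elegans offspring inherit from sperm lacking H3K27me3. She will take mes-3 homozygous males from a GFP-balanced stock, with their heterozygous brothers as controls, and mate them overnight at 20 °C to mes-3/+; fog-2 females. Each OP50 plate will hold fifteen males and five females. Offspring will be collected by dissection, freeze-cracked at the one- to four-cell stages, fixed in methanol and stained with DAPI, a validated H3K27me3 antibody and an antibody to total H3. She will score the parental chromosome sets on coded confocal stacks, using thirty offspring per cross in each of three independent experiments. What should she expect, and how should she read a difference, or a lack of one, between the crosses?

Homozygous males from a balanced stock received maternal MES-3, which raises the possibility that their sperm still carry H3K27me3. However, two primordial germ cells give rise to many hundreds of descendants, requiring about eight or more rounds of replication. Once the maternal enzyme is gone, each round halves the mark, probably leaving around a percent or less. The same maternal supply should allow these males to make functional sperm. Their heterozygous brothers should produce marked sperm whichever allele each carries, because the chromatin is methylated in the diploid germline.

Self-fertilization cannot confuse the comparison, since fog-2 females make no sperm. Half the offspring will be homozygous in the mutant cross, against a quarter in the control, but zygotic transcription is barely starting at four cells, so this should not matter. Both sets of embryos do receive active maternal enzyme, which might methylate the paternal chromosomes afresh. Yet these stages span only about an hour, and the complex works most efficiently beside existing H3K27me3, so maintenance should outpace new marking. Poor antibody access would be exposed by total H3 and the maternal chromosomes in the same embryo.

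She should therefore proceed as planned, expecting both parental sets to stain in controls and only the oocyte-derived set to stain strongly in the mutant cross. The contrast should be clearest while the pronuclei are separate, appearing later as marked and unmarked chromatin within each nucleus. A difference consistent across the three experiments would indicate that the paternal state persists through early cleavage despite maternal enzyme, without establishing any later consequence. A difference that fades by four cells would suggest new methylation. Equal staining from the earliest stage would be surprising, and could reflect either residual sperm marking or very rapid methylation after fertilization, so it would not show that sperm transmit nothing.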